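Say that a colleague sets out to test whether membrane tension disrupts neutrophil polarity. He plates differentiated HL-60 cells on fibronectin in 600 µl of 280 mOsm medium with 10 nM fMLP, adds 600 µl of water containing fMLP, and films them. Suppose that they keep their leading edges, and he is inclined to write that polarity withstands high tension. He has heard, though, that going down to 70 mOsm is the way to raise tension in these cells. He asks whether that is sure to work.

It is likely to work, but it isn't certain, because results differ among labs. In adherent, stimulated HL-60 cells, he can expect 70 mOsm to raise tether force by around half and abolish polarity. At 140 mOsm, they can stay polarized with no detectable force increase. His movies therefore don't show that polarity withstands high tension.

He should repeat the experiment with force measurements at both doses.

1. He coats an AFM cantilever with 2.5 mg/ml concanavalin A for one hour, and keeps the cells at 30°C in RPMI with 2% FBS and 10 nM fMLP.
2. For baseline readings, he approaches at 1 µm/s, presses at 100 pN for 5–10 seconds, pulls back 10 µm at 10 µm/s, and holds. He records the force step at breakage, counting only single tethers that break within 15 seconds.
3. He gives separate dishes 600 µl of water for 140 mOsm, 1,800 µl of water for 70 mOsm, or isotonic medium. Every addition contains 10 nM fMLP.
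4. He remeasures those cells immediately and at five minutes, scoring polarity alongside force. Polarity alone does not establish tension.
5. He converts each force F to apparent tension using T = F²/(8π²B), with bending rigidity B assumed constant at 2.7 × 10⁻¹⁹ J.

Should 140 mOsm raise force in his hands, he can use it. Should only 70 do so, he should look between them for the mildest effective dose. If neither works, he should check the assay and try stretch. If he has no way to measure force, he should use 70.

Water changes more than tension, so he should finish by testing polarity under a 40% radial stretch on fibronectin-coated PDMS, against cells plated on pre-stretched PDMS. If both treatments disrupt polarity, he has good grounds to attribute the loss to tension.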